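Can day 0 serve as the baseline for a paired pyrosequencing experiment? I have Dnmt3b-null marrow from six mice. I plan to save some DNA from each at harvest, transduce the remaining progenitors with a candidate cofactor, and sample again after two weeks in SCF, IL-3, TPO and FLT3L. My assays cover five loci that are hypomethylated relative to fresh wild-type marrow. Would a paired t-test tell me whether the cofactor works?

It would tell you whether methylation changed, which is likely even if your cofactor does nothing. Losing DNMT3B leaves DNMT3A intact, and such progenitors partly remethylate during this kind of expansion. Sustained DNMT3A expression is the probable cause, since cells lacking that enzyme hardly shift. Pairing removes differences between mice, but your design still confounds treatment with time in culture.

Split each mouse's cells between cofactor and empty vector, grow them side by side, and run the paired test on the two day-14 samples. Keep day 0 to measure the background recovery, f = (C − M)/(W − M), where M is fresh mutant, W is fresh wild type and C is cultured empty vector. The cofactor's share of the remaining deficit is (treated − C)/(W − C).

Also reconsider whether six mice are enough. If culture closes half the gap, you need about four times as many as the fresh gap suggests, assuming unchanged variance. Half is a cautious planning guess in an area with few data, so check your five loci in a two-week pilot.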